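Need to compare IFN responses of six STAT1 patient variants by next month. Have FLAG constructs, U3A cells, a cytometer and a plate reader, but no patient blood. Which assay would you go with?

I'd use phospho-flow in transiently transfected U3A cells, which lack STAT1. Include wild type, empty vector, Y701F and ideally a known gain-of-function variant such as R274Q.

At 24 hours, split each transfection into wells. The next day, give 1,000 U/ml IFNγ or IFNα for 0, 15, 30, 60 and 120 minutes. Detach quickly, fix in 2% formaldehyde, permeabilize in cold 90% methanol and stain for FLAG and pY701. Compare variants within the same low FLAG gate, since expression affects signal, across three independent transfections. If untreated wild type stains above Y701F, try less plasmid, since excess STAT1 can sometimes be phosphorylated without added IFN and mask differences.

Add a GAS luciferase reporter with Renilla normalization if your reader does luminescence, reading after 6 to 16 hours of IFNγ at 10 to 1,000 U/ml. This catches DNA-binding mutants that phosphorylate normally. Otherwise, measure HLA class I induction by flow at 24 to 48 hours.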